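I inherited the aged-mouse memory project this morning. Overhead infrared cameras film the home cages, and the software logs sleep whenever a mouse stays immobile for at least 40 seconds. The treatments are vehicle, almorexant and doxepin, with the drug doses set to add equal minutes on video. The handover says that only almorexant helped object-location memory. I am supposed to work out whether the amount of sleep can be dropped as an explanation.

What does the camera actually know? It knows that the mouse stopped moving. A mouse sedated by an antihistamine like doxepin could sit awake for 40 seconds many times a day. Piezo floors have the same weakness, even with breathing information, so switching to them would settle nothing. If doxepin produces more motionless wakefulness than almorexant, my equal minutes conceal unequal sleep. The vehicle mice aren't sedated, so subtracting their values can't fix it, and neither can filming more animals.

My priority is therefore EEG/EMG with simultaneous video in a subset of aged mice. I need all three treatments, at the project's doses and time of day. I'll rotate the mice through them in balanced order, with washouts between.

Next I'll score wake, NREM and REM, bin them hourly and keep the light and dark totals apart. Extra immobility at night would make me suspect sedation, but I need the electrodes even if the curves look alike.

For each treatment in each phase, I'll calculate bias as video sleep minus EEG sleep. Each drug's true gain is then its video gain minus (its bias − vehicle bias). I can't look these values up, because the doxepin evidence I know is slim and concerns piezo sensors.

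Then comes the deciding comparison, almorexant against doxepin on EEG total and NREM sleep. I'll set a margin beforehand that is small relative to the gain and require each confidence interval to fit inside it. If either doesn't, I have no match, and the doses need setting by EEG before we retest memory.

If they fit, I can say that duration alone doesn't account for the memory difference, while allowing that depth might. Today I can only report different memory outcomes with similar video estimates. More real sleep, different architecture and effects unrelated to sleep all stay on my list.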